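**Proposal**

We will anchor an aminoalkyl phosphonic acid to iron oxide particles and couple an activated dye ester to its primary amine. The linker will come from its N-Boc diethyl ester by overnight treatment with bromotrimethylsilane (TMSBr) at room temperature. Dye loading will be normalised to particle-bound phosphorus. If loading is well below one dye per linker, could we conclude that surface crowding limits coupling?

**Review**

Most readers will ask about poor linker attachment, but normalising to bound phosphorus covers that. My concern is that one reactive step performs two jobs and is presumed to do nothing further. Such mixtures can convert a product into a close relative that inherits its name. In oxygenase assays, supplementary iron can yield a rearranged product, probably by attacking the real one, and the enzyme is misassigned.

Your counterpart to that iron is ethyl bromide from ester cleavage. I suspect it could turn some linker into a more hindered N-ethyl amine, lowering coupling and imitating crowding.

Please exclude this first. Ethyl bromide can alkylate a freshly deprotected amine at room temperature, and the absence of base is unreliable protection. Run the cleavage with both 3-mercaptopropyl silica and triethylamine, trying three to four equivalents of thiol and six of base with about five of TMSBr. This has support only for piperidines, so examine the desalted linker before grafting. It should show neither a species 28 mass units heavier nor N-ethyl NMR signals.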